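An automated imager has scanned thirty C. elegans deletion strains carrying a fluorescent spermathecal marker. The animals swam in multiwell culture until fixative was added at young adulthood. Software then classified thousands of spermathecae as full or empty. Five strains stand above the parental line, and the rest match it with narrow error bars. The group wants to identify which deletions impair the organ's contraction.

Declaring twenty-five strains unaffected could discard real regulators. Occupancy is roughly ovulation rate multiplied by mean residence time. Residence time reflects spermathecal force plus any assistance from swimming. If that assistance offsets weakness, occupancy stays normal however many animals are scanned.

It follows that exclusion requires removing movement. Advance the five, then film early ovulations in immobilized live worms from the remainder, counting transits unfinished at 30 minutes as failures. Clear only strains matching identically mounted parents in success and timing. Assistance remains a hypothesis, so report additional hits as defective under immobilization.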